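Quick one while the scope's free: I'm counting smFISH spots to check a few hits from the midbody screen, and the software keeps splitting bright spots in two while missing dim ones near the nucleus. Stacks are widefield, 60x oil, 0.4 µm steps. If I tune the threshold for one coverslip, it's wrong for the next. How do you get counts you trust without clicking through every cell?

Use 3D Laplacian-of-Gaussian detection, as in Big-FISH, instead of thresholding raw intensity. It suppresses the haze hiding your dim perinuclear spots.

1. While you have the scope, take 0.2 to 0.3 µm steps, avoid saturation, keep exposures identical and image a no-probe control.

2. Match the filter to your spots, starting with a sigma of 150 nm laterally and 350 nm axially. Merge detections within about 300 nm laterally and 700 nm axially to stop splitting.

3. Set each coverslip's threshold automatically at the plateau or elbow of spot count versus threshold. If there isn't one, suspect the staining.

4. Estimate transcripts in bright clusters by dividing integrated intensity by the single-spot median.

Check overlays blind on about ten cells per condition, confirm the control is nearly empty, then batch the rest.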